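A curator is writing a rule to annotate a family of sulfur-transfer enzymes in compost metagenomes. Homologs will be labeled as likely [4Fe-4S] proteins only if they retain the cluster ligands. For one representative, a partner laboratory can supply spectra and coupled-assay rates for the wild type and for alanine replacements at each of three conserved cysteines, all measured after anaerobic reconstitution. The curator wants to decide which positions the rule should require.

**Question 1. If a variant has normal absorbance and substantial activity, can its position be dropped from the rule?**

No, these data cannot justify that. Excess iron and sulfide can probably fill a site that holds its cluster poorly in cells or air. A protein missing a true ligand may then match wild-type absorbance and keep something like two-thirds of its activity. Dropping the position would pass that mistake on to every homolog lacking the cysteine.

**Question 2. What should the curator request before deciding?**

The most valuable additions are spectra taken before reconstitution and variants lacking more than one cysteine. The laboratory should purify the wild type, all singles, all pairwise doubles and the triple with matched air exposure, and scan them immediately. Relative occupancy equals (A410/A280) for the variant divided by (A410/A280) for the wild type. A weakened site might show only about half the normal value at this stage.

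All samples should then be reconstituted alike, desalted and rescanned at the same concentration. The triple serves as the candidate cluster-free control and reveals nonspecific absorbance.

Activity assays should start with equal protein, share one axis, and have enough replicates to distinguish a 30% reduction. Loading should rise only if a pilot shows little signal. Titrating enzyme and time guards against a coupled assay flattening the differences. Any other nearby cysteine should be replaced alone and with its neighboring ligand, because a sharp extra loss suggests that it can substitute.

**Question 3. What would justify requiring a position, and what remains uncertain?**

A position is supported when its replacement lowers as-purified occupancy and the losses deepen through the doubles to the triple. Those multiple variants must remain folded, and cluster type needs confirmation by EPR and by iron and sulfide analysis. Tolerance of one missing ligand has been described in few proteins, so testing a second homolog would help before generalizing. Any claim about function in cells needs a separate test, such as complementation.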